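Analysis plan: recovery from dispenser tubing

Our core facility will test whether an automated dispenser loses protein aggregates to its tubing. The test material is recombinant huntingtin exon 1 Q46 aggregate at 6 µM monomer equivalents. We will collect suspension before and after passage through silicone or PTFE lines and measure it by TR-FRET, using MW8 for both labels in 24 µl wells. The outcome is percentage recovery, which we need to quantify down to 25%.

Customary practice is to dilute to low nanomolar levels against antigen excess, but that would probably leave both inlet and outlet samples looking blank. This format detects from roughly 40 nM to a few micromolar, and picomolar measurements require washed electrochemiluminescence. We will therefore read inlet samples at 600 nM final and dilute outlet samples identically, so that 25% recovery leaves 150 nM. Each well will receive 4 ng MW8-terbium and 40 ng MW8-d2. As the window is only approximate, a twofold inlet titration must first show proportional signal across 150–600 nM.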